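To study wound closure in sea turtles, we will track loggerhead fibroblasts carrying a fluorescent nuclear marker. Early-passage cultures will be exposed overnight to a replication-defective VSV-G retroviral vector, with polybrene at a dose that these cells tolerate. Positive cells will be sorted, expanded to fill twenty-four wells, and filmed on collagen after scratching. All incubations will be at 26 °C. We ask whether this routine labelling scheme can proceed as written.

Polybrene toxicity is the familiar concern with primary cells, but you have specified a tolerated dose.

The words I would query are "all incubations". They apply the condition needed for the biology under study to a preparatory step that depends on quite different biology. A reagent taken from a warm-blooded source may keep its preference for warmth wherever it is used, so a blanket setting can quietly cut its yield.

Migration should certainly be measured at the turtle cells' temperature. Labelling, however, is the work of a mammalian vector, which performs poorly in these fibroblasts at 26 °C, probably because its enzymes are too cold. You would sort a small founding population and use up extra divisions of a slow-growing primary culture just to fill the plate.

Please give the infection a temperature of its own. Loggerhead fibroblasts tolerate 37 °C for 12–20 hours, and the limited evidence suggests budgeting for roughly a third to be labelled that way. The revised method should specify biosafety level 2, cells at about 40% confluence in six-well plates, and 2 mL per well of half supernatant and half complete medium, with your polybrene. Incubate for sixteen hours at 37 °C in humidified 5% CO₂, then feed with fresh medium and resume culture at 26 °C. Sort after five to seven days, and compare morphology and karyotype with the parental cells before filming.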